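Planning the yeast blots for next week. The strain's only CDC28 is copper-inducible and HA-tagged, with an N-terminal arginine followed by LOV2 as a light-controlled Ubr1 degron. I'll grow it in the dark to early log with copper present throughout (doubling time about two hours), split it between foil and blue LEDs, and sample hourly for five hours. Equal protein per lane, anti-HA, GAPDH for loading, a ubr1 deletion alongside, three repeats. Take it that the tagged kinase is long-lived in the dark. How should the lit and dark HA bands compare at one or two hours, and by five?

With copper present throughout, Cdc28 is still being made while the light drives its destruction. Your blot therefore follows a shift to a new steady state, and the lit band needn't disappear. Could that synthesis hide the effect? Only if light-induced degradation were slow compared with the dilution that already occurs through growth.

In the dark, the long-lived kinase is diluted with a half-time of about two hours, balanced by synthesis, so its band stays level. A working Ubr1 degron typically acts over minutes to tens of minutes. As a rough illustration, a 30-minute degradation half-life in the light would leave about a third of the dark signal at one hour and a quarter at two, levelling off near a fifth. Faster degradation would give an earlier, lower plateau. The exact depth depends on your construct and illumination, but continued synthesis shouldn't mask the drop.

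As Cdc28 runs low, the lit cells should slow or stop dividing and become enlarged. They keep making protein for some hours, so equal-protein loading with GAPDH remains a fair comparison.

Expect the lit HA band to be clearly weaker than the dark one by one to two hours, and still faint or barely detectable at five, with most of the fall occurring early. The dark band should stay strong throughout, as should both lit and dark bands in the ubr1 deletion.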